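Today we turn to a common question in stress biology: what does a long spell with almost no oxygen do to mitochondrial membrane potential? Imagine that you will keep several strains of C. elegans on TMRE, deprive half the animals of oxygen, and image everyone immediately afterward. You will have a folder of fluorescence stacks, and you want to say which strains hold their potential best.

Most people would first average the red signal. But after severe hypoxia, that signal includes puncta, even in wild type. In muscle, nearly all coincide with mitochondrial protein aggregates, and several resistant mutants have few or none. Your strains may therefore differ in what you are averaging.

You cannot just delete the dots, either. They might be dye bound to aggregates, or they might be polarized pieces of mitochondria. Count them blind in every group and report that separately. If they are rare throughout, carry on. If not, compare intensities with and without them, using the same detection settings.

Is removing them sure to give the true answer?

No. If their staining reflects potential, removal throws away real signal and could make mitochondria look depolarized.

So when both analyses agree, report both. When they disagree, add an uncoupler such as FCCP to hypoxic worms and check that ordinary mitochondria go dark. Try exclusion if the dots remain. If they disappear, they may have been reporting potential, so give both results and leave the change unresolved.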